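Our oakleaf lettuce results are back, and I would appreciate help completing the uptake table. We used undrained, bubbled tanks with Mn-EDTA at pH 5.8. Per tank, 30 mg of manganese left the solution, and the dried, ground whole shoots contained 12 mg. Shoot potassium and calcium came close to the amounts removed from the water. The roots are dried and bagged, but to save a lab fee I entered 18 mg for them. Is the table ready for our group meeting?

Your 18 mg for roots comes from subtraction, so it includes any manganese that left the water without entering a plant. That share varies from nothing to more than half, and roots can contain little even when it is large. Neither EDTA at pH 5.8 nor good agreement for potassium and calcium rules this out.

Weigh the bagged roots and send them for analysis. Multiply their dry mass in kg by their manganese concentration in mg/kg, then add the 12 mg in the shoots to obtain whole-plant uptake. Next, add the manganese still dissolved at harvest and divide by all measured inputs, including refills and pH adjusters. If this recovery is low while other elements reach 90 to 110%, give the shortfall its own row, headed "unaccounted for." Avoid calling it precipitate, since that explanation is plausible but unproven.

For the meeting, show 12 mg in shoots, roots as pending, and 30 mg as the ceiling on total uptake. No assumed percentage or published root concentration can fill the empty cell.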